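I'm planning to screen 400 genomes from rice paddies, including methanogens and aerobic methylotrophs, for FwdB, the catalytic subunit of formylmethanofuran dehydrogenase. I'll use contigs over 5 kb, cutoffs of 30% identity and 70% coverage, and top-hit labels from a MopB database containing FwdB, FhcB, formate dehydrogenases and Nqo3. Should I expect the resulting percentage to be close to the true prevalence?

A top hit tells you which reference is closest overall. When two families share a fold and only one binds the cofactor, the residue that decides function contributes very little to that choice, and sequences end up under the wrong name.

Many methylotrophs carry FhcB, a cofactor-less scaffold related to FwdB. Expect some to be labelled FwdB, pushing your percentage up by an amount you will have to measure. The complex I subunit Nqo3/NuoG inflates cytoplasmic formate dehydrogenase counts in the same way.

In both cases, listing the inactive family in the database is insufficient, and even high-scoring hits need a residue check. Recover each full gene, keeping any selenocysteine codon, and align its translation with characterized FwdB and FhcB. Use a known structure to tell the metal ligand from the iron-sulfur cysteines. Accept only cysteine or selenocysteine there, marking unreadable cases unresolved. Report the share of hits removed, and genome prevalence both with and without those cases.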